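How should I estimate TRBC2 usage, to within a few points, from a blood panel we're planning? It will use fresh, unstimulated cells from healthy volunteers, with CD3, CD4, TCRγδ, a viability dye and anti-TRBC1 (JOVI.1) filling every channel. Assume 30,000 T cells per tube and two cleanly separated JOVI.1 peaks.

Best answer: The obvious worry is γδ cells padding the negative peak, but you have a marker to remove them. You would still be identifying cells by a missing signal, which misleads if anything else can erase or blur it. Tumours and activation can remove surface receptor, and patient samples can show false dim subsets. Those need dual staining, checked locally, because TRBC2 clones such as SAM.2 undercount in some labs' hands, even after normalising to single positives.

Your cells are healthy and resting, with clean peaks, so nearly every αβ cell lacking TRBC1 carries TRBC2. Gate live CD3+TCRγδ− singlets, set the threshold in the valley, and calculate 100 × TRBC1-negative cells / all gated cells. Report that as inferred TRBC2.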